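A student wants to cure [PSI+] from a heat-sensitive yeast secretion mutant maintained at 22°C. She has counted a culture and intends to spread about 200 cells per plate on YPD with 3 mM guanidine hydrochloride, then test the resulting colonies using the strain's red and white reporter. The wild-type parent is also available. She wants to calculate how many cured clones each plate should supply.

A cured clone requires a cell both to form a colony and to lose its prion through division. Let N be the colony count without drug, E the relative plating efficiency, and F the cured fraction. At concentration c and temperature T:

Cured clones = N × E(c,T) × F(c,T).

The customary recipe assumes E is near one. That is reasonable for 3 mM at 30°C, but at 22°C E can approach zero even for wild type, without implying any need for Hsp104. No value of F can then save the yield.

Existing observations are qualitative, so both factors must be measured at the warmest temperature the mutant permits. Plate dilutions of both strains on 0, 0.5, 1, 2 and 3 mM, checking the batch with wild type at 30°C. Include the intended density, because streaks overstate tolerance. After allowing for late colonies, calculate:

E = treated count / untreated count, each corrected for dilution.

Take the highest dose reliably giving colonies. Estimate F by replating them without drug alongside untreated controls. If E × F is negligible at every dose, transiently overexpress Hsp104 instead.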